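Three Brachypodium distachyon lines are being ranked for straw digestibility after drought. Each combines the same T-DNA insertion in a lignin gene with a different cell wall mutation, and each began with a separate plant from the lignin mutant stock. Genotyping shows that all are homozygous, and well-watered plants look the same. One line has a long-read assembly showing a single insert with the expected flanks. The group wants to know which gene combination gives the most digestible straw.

Start with how the genotypes arise. One PCR detects an insertion junction and another detects the intact allele. Let S be a simple insertion and D the same insertion with a large duplication beside it. Plants of type SS, SD and DD can all give the same bands, and may look alike when watered.

Each cross takes one chromosome from the stock, and selfing makes its insertion region homozygous. If D makes up a fraction q of stock chromosomes, two independently founded lines differ with probability 2q(1 − q). No crossover is required, so tight linkage gives no protection. Finding S in one line does not show that q is zero. Typical values of q are unknown, so each line needs its own measurement.

Therefore, record the founders, sample the generation used for drought, and assemble the locus separately from long reads of all three lines.

Next consider how reads arise. A read lying within a long duplication looks normal, but both copies map to one reference interval. A diploid has two, three or four copies in SS, SD or DD, so windowed depth divided by the genome-wide median is about 1, 1.5 or 2. Plot this for several hundred kilobases on each side, then locate and orient the breakpoints with split reads.

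If a variant emerges, assay its breakpoint in individuals from every line and the stock. One random plant misses a type of frequency p with probability 1 − p, so n plants detect it with probability 1 − (1 − p)^n. For p = 0.2, fourteen plants exceed 95%.

Because an effect may appear only under stress, also drought the parental stock and look for classes among individually scored plants. Because D travels with the insertion, rebuild the best combination with an independent lignin allele, and test whether digestibility follows the mutations or cosegregates with D. State flanking structure only for lines actually examined.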